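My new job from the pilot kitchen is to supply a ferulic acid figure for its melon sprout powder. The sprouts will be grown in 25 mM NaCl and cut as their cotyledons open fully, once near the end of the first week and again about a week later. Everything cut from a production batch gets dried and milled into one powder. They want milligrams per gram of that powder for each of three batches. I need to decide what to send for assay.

Two cuts a week apart make me pause. Early and late melon sprouts differ severalfold in phenolic acids even when they look alike. If I were being asked what salt does to the sprouts' chemistry, that would matter, because a change in the proportions of the cuts could pass for a response.

But everything goes into one powder, and that powder's content is the whole question. A representative sample already contains both cuts in the proportions the kitchen will use. Assaying them individually would double my samples, only for me to weight the results by dry mass and arrive back at the same figure.

My effort belongs in making the sample representative. I will wait until both cuts are milled and thoroughly mixed, take small scoops from several positions and depths, and combine them. I will extract portions in duplicate and measure moisture so that the basis of the figure is clear.

I am sending one composite per batch and reporting the three contents, with their mean and spread.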